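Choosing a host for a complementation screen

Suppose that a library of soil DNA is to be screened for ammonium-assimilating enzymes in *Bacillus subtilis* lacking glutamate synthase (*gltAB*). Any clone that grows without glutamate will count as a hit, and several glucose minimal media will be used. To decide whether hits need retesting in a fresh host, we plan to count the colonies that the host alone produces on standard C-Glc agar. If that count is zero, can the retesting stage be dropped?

A background count comes from two events: a host cell acquires a bypass mutation, and its descendants grow into a visible colony. The count therefore describes the strain and the medium together. For this host, about 10⁷ cells give no suppressors in eight days on C-Glc with its usual 25 mM ammonium sulphate. They do give suppressors with more ammonium, especially when urea is also present. A zero on standard agar could thus lead you to credit library inserts with growth that the host achieved by itself on another medium.

Assess the host as follows.

1. Prepare glucose minimal agar, either CGXII or supplemented C-Glc, with final concentrations of 134 mM ammonium sulphate (17.7 g/L) and 74 mM urea (4.44 g/L). This is the step that matters most.
2. Grow the empty-vector host with glutamate, then wash the cells in glutamate-free medium.
3. Spread about 10⁷ cells per plate on this agar and on each medium intended for the screen.
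4. Incubate at 37°C for eight days, marking the colonies present on day three and those that follow.
5. Restreak both groups on the agar they came from to confirm growth without glutamate.
6. Sequence representatives. Look for inactivation of *ansR*, sometimes accompanied by a *citG* mutation, and examine read depth at *ansB*, which can be amplified in late colonies.
7. Report each background count with its medium and cell number.

The escaping cells use their own aspartase to assimilate ammonium. This route is less efficient than the normal one and requires more ammonium, although that does not settle why standard plates remain blank. Added nitrogen might permit slight growth of the parent, generating mutants, or it might help new mutants establish colonies.

Because the host can become independent of glutamate without any insert, keep the retesting stage, and accept only inserts that confer growth again in a fresh host.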